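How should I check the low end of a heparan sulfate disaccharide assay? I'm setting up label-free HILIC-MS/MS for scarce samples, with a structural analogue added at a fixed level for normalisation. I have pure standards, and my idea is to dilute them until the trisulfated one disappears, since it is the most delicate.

Your fixed analogue spike deserves attention. In such assays ΔUA,2S-GlcNAc,6S can be lost before the trisulfated species, probably because the standard adds background, though that isn't settled.

Ahead of concentrated standards, run solvent, the working spike alone, and 0.025 pmol of each disaccharide with and without spike. Check every channel. If both blanks contain signal, look for carry-over or contamination. If only the spiked blank does, try less spike or another lot, then recheck background and precision. Set limits from replicate spiked blanks wherever signal persists.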